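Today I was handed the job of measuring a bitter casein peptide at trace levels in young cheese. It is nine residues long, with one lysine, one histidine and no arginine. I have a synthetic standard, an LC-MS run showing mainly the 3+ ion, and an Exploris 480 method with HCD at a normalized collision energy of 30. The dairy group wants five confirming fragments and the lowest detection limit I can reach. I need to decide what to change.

These fragments arise when protons reach the backbone and help it break. My ion has three protons for two basic side chains, so one should move easily. I will therefore guess the mid-teens, perhaps ten below the 2+ optimum. Needing five fragments does not raise my guess, since they can all be plentiful there, while 30 may shatter them. To check, I will sweep from 4 to 42 in twos, ignore precursor-derived ions and fragments under three residues, and keep the energy where the fifth strongest fragment is most intense.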